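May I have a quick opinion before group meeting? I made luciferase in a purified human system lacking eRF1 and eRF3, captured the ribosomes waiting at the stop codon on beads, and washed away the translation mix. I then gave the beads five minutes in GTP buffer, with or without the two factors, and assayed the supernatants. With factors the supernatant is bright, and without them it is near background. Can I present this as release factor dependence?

Yes. Light can mislead when ribosomes spend hours with aminoacyl-tRNAs and elongation factors, because they may read through the stop and make longer, active luciferase. Labs differ on that, so check product size if you ever use such reactions. Your wash removed the supplies for further elongation, and sampling the supernatant measures release directly. Go ahead with the usual comparison: use equal amounts of beads, subtract the assay blank, and show independent replicates with and without factors. The difference supports your conclusion as it stands.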